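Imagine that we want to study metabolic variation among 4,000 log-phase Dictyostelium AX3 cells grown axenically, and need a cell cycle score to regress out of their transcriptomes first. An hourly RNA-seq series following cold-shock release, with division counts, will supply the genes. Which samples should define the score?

Regression removes only what the score tracks, so the score must reflect unsynchronized cells. Their cytokinesis markers are enriched for genes peaking at 5–7 h, before the second division, and their growth markers match 3 h. The sharper first run-up can therefore fit poorly. This suggests averaging, per cell, the scaled expression of genes significantly higher at 5–7 h than at 3 h, omitting 0–2 h. Its accuracy remains unproven, so check it against PCNA-staged cells. Regress it out if they agree and the full series shows cytokinesis markers rising mainly before the second division.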